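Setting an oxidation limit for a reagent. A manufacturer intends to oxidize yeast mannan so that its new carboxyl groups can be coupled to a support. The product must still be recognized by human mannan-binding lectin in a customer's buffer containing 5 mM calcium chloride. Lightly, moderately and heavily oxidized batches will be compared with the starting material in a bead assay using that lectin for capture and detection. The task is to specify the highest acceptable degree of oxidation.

Each reading arises when lectin on a bead holds a polymer and a second, labelled lectin binds it. The signal therefore reflects two calcium-dependent binding steps and does not measure affinity directly.

At 5 mM calcium chloride, signal falls further as oxidation increases. At 30 or 100 mM, oxidized mannan regains some signal, while native mannan is unaffected. A limit derived in one buffer may consequently fail in another. Evidence on the size of the recovery is limited, so measure it for the batches concerned.

Titrate every batch and the starting material at all three levels, beginning with 100 to 0.78 ng/mL and diluting further if necessary to escape saturation. Maintain each calcium level during capture, washing and detection, and subtract its own blank. Report the full series, describing any changing gap as buffer-dependent.

The recovery has no settled explanation, and adopting the most flattering buffer could pass material that disappoints the customer. Treat the loss at 5 mM as weaker binding in that buffer, and set the oxidation limit from those curves.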